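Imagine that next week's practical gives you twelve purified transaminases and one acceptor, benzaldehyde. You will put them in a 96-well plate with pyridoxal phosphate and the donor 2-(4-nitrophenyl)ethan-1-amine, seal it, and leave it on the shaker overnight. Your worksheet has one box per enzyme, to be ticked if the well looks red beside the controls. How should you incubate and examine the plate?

The red material is a precipitate. When we want concentrations from it, we can shake the plate upside down, gather the solid as a transparent layer on the clear seal, and read through that seal at 440 nm. Changing the seal would then lose our signal.

But look at your worksheet. It asks only whether red appears, and you can see that whether the solid floats or settles. So shake the plate upright as usual, compare it with controls lacking enzyme or acceptor, and tick the enzymes whose wells are clearly redder.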